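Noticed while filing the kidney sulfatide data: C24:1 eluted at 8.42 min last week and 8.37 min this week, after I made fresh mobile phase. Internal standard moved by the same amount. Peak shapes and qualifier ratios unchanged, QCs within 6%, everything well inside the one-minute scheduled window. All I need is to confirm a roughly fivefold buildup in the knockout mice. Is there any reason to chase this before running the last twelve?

No, go ahead and run the last twelve. A shift of 0.05 min is three seconds, which is ordinary with fresh mobile phase. The internal standard moved with the analyte, and your qualifier ratios and QCs show that identification and quantification are holding. Nothing here threatens a fivefold difference.

Keep the method and window as they are, use your usual bracketing QCs, and note the new mobile phase batch in the run log.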